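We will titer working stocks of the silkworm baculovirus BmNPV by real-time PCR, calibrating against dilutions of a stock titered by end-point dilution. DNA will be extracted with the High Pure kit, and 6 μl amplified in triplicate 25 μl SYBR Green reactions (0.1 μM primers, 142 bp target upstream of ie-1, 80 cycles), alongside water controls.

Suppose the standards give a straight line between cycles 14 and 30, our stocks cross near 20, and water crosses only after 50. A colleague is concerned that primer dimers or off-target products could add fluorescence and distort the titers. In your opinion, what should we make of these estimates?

SYBR Green reports any double-stranded DNA, so the colleague's concern has a real basis. What matters is how much unwanted product exists when the stocks cross threshold, near cycle 20.

The water controls put primer-derived signal, or trace contamination, more than 30 cycles later. At near-perfect doubling, that corresponds to roughly a billionfold less starting template equivalent. Even the weakest standard crosses more than 20 cycles ahead of water, a roughly millionfold margin. Dimers need not amplify with the same efficiency as the target, but shifting a titer twofold would require them to supply about half the fluorescence at threshold, which is implausible with this separation. The low primer concentration also discourages dimers, and late signal is unsurprising in an 80-cycle run. Products formed that late cannot alter an earlier crossing.

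Water does not test for mispriming on host-cell DNA carried through extraction. Such a product would, however, have to amplify from imperfectly matched sites quickly enough to rival an abundant, perfectly matched viral target by cycle 20. That is unlikely, and the straight standard curve shows no sign of an interfering background down to cycle 30. A melting curve or gel would confirm the 142 bp product, although minor extra products after 80 cycles would not invalidate the quantification.

A separate limit is that PCR counts genomes, including those in noninfectious particles. The calibration therefore assumes a similar ratio of genomes to infectious units in the standard and the working stocks. This is reasonable for stocks grown and stored alike, and would mainly be in doubt for an old or mishandled one.

The estimates should be accepted as titers in end-point-dilution equivalents. The stocks fall well inside the linear range, and primer dimers or off-target products are very unlikely to distort them appreciably.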